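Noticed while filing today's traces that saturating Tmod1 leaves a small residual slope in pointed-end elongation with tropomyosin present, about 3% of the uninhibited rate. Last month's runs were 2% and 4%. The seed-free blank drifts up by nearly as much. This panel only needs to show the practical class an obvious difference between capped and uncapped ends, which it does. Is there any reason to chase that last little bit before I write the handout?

No, go ahead and write the handout. A 3% residual agrees with last month's 2% and 4%, and the seed-free blank accounts for nearly all of it, so this is essentially complete capping.

Plot the blank alongside the capped and uncapped traces so that students can see this for themselves. You could add, "Tmod1 with tropomyosin inhibits pointed-end elongation by more than 95%, and the remaining slope is close to the background without seeds."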